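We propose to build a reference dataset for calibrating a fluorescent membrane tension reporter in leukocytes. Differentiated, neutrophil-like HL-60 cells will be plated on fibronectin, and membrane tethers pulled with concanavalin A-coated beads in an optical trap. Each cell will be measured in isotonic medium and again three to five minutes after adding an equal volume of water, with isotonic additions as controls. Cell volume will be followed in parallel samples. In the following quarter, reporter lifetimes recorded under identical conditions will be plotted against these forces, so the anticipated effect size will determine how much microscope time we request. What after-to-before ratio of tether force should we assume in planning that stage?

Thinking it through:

Halving the osmolarity suggests swelling, higher tension and a larger tether force. Force scales with the square root of apparent tension, however, so even doubled tension would give a ratio of only about 1.4. Whether you get that depends on how the cell accommodates the water.

Allowing for its osmotically inactive fraction, a cell might reach 1.5 to 1.7 times its original volume. For a sphere, that requires about 30 to 40% more surface. Neutrophils hold roughly enough membrane in wrinkles to double their apparent area, and I would expect differentiated HL-60 cells to have a substantial reserve too. Spreading on fibronectin uses some, but a spread cell can also gain volume by rounding. The swelling could therefore be absorbed with little stretching of the bilayer.

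Unfolding may raise tension briefly, but you measure at three to five minutes, when membrane has had time to redistribute and regulatory volume decrease should be under way. Much of the remaining force reflects attachment between membrane and cortex, which swelling can weaken. Any loss of actin-driven protrusion would also lower it. Your parallel samples could thus show clear swelling while the force sits near baseline, though results on this differ between labs.

The isotonic additions should account for flow and repeated pulling, and concanavalin A is common to both arms, so neither changes my estimate. The reporter could still respond to altered lipid packing or hydration, giving a lifetime shift with no corresponding force change.

I would plan on a ratio of about 1.0, with roughly 0.9 to 1.2 plausible. I'm moderately confident, since this is an inference from the mechanics and timing. That range may be too narrow for calibration however long you image, so make the microscope request conditional on the first paired tether measurements showing a shift beyond the isotonic controls.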